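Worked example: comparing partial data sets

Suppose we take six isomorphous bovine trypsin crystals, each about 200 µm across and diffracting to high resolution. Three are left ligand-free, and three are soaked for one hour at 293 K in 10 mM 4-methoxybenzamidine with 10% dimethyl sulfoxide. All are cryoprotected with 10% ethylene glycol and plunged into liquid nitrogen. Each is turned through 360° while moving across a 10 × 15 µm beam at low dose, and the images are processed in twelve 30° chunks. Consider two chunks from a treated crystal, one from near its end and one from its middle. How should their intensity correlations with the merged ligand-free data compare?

Each chunk's intensities reflect the average structure in the volume crossed by the beam. Its correlation with the ligand-free reference falls with inhibitor occupancy, but also with noise and any lattice change. A positional difference would arise if the soak filled the ends while leaving the middle largely empty.

The longest diffusion distance is about 100 µm. With a rough diffusion coefficient of 10⁻⁶ cm²/s in the solvent channels, the characteristic time is about 100 seconds. Binding slows the advancing front, because the crystal holds roughly 30 mM sites against 10 mM inhibitor outside, but this extends filling only to several minutes. Transport would have to be around ten times slower still to leave an empty core after an hour, which is unlikely for so small a ligand and an accessible trypsin pocket. The concentration is also far above the dissociation constant, so sites should saturate once reached. Brief cryoprotection should remove little bound inhibitor, and a beam through the middle samples outer layers as well as the core.

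Measurement quality could also distinguish the chunks. A tapering end may offer less diffracting volume, and different 30° wedges sample different reflections. For a strongly diffracting crystal of this size, these effects should give modest scatter unless the beam partly misses it. Translation at low dose likewise leaves little room for a damage gradient. If no inhibitor had bound, both chunks would correlate about as well as ligand-free chunks do, apart from any effect of the dimethyl sulfoxide, so a difference map is the direct evidence of binding.

The two correlations should therefore be about the same. Both should be high, since the protein is almost unchanged, and both slightly below those of comparable ligand-free chunks. There is no good reason to expect the middle to look more ligand-free than the end.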